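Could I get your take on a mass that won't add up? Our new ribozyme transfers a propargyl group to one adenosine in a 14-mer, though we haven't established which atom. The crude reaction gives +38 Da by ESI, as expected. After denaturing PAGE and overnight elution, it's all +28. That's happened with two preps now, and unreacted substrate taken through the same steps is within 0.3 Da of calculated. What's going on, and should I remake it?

Most likely you have an N3-propargyladenosine whose ring opens during purification. Alkylation at N3 makes C2 electrophilic, so water attacks (+18), and losing the resulting formyl group (−28) takes +38 to +28. Your unreacted substrate lacks that activation, so it survives.

For labelling, you shouldn't need to remake it. The product is a stable aminoimidazole with the alkyne intact. Confirm by clicking an aliquot with biotin azide and looking for a gel shift.

The mass is also a clue to the site, though not proof:

- N3 fits best, including the complete conversion after a gel.
- N7 could give the same masses by opening the imidazole ring.
- N1 is less likely, as it usually rearranges to the N6 isomer without changing mass.

To check, digest to nucleosides and extract m/z 296.135 by positive-mode LC-MS, since the product is easily missed at 260 nm.

Keeping the ring intact is less certain, as it isn't clear which step opens it. Split some crude product, keep half cold at pH 6, and leave half overnight in TBE after your usual heating in loading buffer. Look for +28, and possibly the +56 intermediate. If neither appears, test your elution conditions the same way.

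If you need the intact adduct, remake it and try ion-pair HPLC near pH 6.5 without heating, then recheck the mass. If you need a gel, skip the heating, run it cool and elute for an hour or two at pH 6 in the cold, though it may still convert. Avoid going much more acidic, which risks depurination. To assign the atom, deliberately release the base from fresh +38 product with mild acid and compare it with propargyladenine standards by LC-MS.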